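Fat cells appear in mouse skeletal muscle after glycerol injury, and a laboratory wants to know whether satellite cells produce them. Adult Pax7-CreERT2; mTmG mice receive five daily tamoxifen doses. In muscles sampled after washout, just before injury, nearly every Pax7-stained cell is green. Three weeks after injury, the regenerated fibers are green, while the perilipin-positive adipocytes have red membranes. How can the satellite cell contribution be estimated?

Begin with the way an adipocyte could become green.

1. Let f be the fraction of adipocytes descended from satellite cells. This is the quantity sought.

2. Let p be the probability that a satellite cell recombined its reporter before injury. Recombination is permanent and inherited, so descendants keep their ancestor's state.

3. Assume that the label does not alter cell behavior, that the driver is specific, and that tamoxifen-free controls show no leak. The red adipocyte membranes show that the reporter locus is active in fat.

4. An adipocyte is then green only if it descends from a satellite cell and that cell recombined. The expected green fraction is L = f × p, provided that p holds for any satellite cells that make fat.

5. Consider when this relation causes trouble. After a brief, weak pulse, p can be small and can differ more than tenfold between Rosa26 reporters, whatever their brightness. L may then be near zero despite a real contribution. In that situation, reporters should be compared in littermates before a fate is excluded.

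6. Here, nearly every Pax7-stained cell was green before injury. Thus p has been measured in the starting population and is close to one. Another reporter could label hardly any more satellite cells, so the comparison is unnecessary and f is approximately L.

7. Count as usual. In confocal sections spanning the injury, divide green perilipin-positive cells by all perilipin-positive cells, taking care to distinguish adipocyte membranes from those of adjacent green fibers. Calculate this fraction for each mouse and summarize across mice.

If thorough counting finds no green adipocytes, the ordinary reading stands: satellite cells make no appreciable contribution to fat after this injury. Report the number of adipocytes examined, since that limits how rare a contribution could have been detected.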